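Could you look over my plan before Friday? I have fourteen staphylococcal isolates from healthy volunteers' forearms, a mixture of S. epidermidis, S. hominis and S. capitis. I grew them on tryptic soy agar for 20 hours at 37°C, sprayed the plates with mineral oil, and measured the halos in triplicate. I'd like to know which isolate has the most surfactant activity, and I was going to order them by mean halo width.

Measure colony extracts before choosing a winner. Halos reward mobility, and poorly soluble phenol-soluble modulins seem to stay put, so a small-halo isolate could yield your strongest extract. How often this happens is unknown, so check all fourteen.

Grow parallel plates and spray only one set. Vortex each unsprayed colony in 500 µL of sterile water for 10 seconds. Pipette 20 µL onto Parafilm and measure the diameter after one minute, alongside water and 1% SDS. Wider drops indicate more recoverable activity. Report both rankings, and retest wherever they disagree.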